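Anyone running a binding assay might assume that a clear, centrifuged lysate is a clean sample. Fluorescence anisotropy reports binding through a probe's slower rotation, but dissolved nucleic acids also lift the signal, probably through viscosity. Two lysates holding equal target can therefore give unequal readings.

In general, when a measurement has two sources, a change in the neglected one is easily attributed to the other.

Worked case

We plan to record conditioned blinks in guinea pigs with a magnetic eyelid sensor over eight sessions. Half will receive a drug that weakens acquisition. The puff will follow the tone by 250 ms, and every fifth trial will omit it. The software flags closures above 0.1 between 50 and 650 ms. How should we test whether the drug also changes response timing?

Flagged closures may also have two sources. Learned blinks correspond to bound probe, and small spontaneous movements to the nucleic acid background. In mice, such movements cross 0.1 at random times and are proportionally commoner among poor learners' detections. If that holds here, treated animals' onsets and peaks will move toward 350 ms, and weaker learning will be reported as faulty timing.

The remedies differ, however. An enzyme can clear a lysate, whereas stray movements may overlap in size with real responses, and a better onset estimator cannot remove them.

Begin by plotting amplitude against latency for each group, and run the detector on stimulus-free periods to estimate false detections. Then make trial amplitude part of the main model, fitting onset and peak separately:

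`latency ~ group + amplitude + factor(session) + (1|animal) + (1|animal:session)`

Confirm that the groups overlap in amplitude. Since the drug could truly change size and timing together, present the fit without amplitude beside the adjusted one.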